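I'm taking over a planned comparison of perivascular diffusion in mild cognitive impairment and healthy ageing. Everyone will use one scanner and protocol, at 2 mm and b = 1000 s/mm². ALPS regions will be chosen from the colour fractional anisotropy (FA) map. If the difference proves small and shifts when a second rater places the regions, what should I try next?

Scanner differences are the usual worry, but we have only one machine. What bothers me is a score that depends on the makeup of whatever gets sampled. A sample rich in some score-raising trait stands out for the wrong reason. Disease genes, for instance, look oddly connected partly because they come from biological functions with odd connections.

My trait would be left–right crossing fibres, which raise the ALPS numerator. A rater who catches more will read high, and extra crossings in either group could widen or hide the gap.

Insisting on purer blue and green or normal FA won't exclude them. I'll divide the middle eigenvalue by the smallest and black out voxels above about 1.8. Both raters, blinded, will place 2 × 2 voxel regions on that map, moving any that include black, and I'll report these indices beside the originals.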